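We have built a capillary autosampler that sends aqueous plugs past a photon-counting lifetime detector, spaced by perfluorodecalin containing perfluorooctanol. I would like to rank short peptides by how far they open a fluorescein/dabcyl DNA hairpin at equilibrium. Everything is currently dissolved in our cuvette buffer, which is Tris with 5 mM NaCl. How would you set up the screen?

Bring every solution to 150 mM NaCl, with 25 mM Tris at pH 7.5 and 0.2 mM MgCl2. Low-salt plugs in this oil can change the hairpin's decay and corrupt your ranking, even if cuvette readings are indifferent to salt. Compare lifetimes and amplitudes between plugs and cuvette, with and without peptide, prediluting peptide and DNA before mixing. Treat 150 mM as provisional for your capillary, and go higher in both formats until they match. If they never do, validate a better-passivating surfactant. Check that peptide binding survives the added salt.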